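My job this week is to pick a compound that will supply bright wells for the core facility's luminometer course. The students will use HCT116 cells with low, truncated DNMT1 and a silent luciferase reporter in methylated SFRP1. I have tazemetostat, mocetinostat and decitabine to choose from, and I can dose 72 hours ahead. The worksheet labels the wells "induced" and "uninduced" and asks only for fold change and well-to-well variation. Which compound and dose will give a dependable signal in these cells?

These are the cells in which EZH2, EED and class I HDAC inhibitors turn the reporter on while its promoter stays methylated. That causes trouble when someone counts bright wells as demethylation, or expects an equally strong response from parental HCT116.

Does anything in this job depend on either reading? The worksheet says "induced", the students calculate fold change and scatter, and they use this very line. All I need is light, and luciferase made by any route will serve. The luminometer measures exactly what I am being asked about, so an ordinary dose comparison settles it.

1. I'll seed the cells evenly in the white plates that the course uses, at a density that leaves room for three days of growth. A few wells will get medium only, as blanks.

2. I'll prepare a short dilution series of each drug, centered on 1 µM for tazemetostat, 300 nM for mocetinostat and 200 nM for decitabine. Each dose and the vehicle will get six wells, with the same solvent concentration throughout.

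3. After 72 hours, I'll add substrate and read the plate with the settings and timing that the students will use.

4. I'll subtract the blank and divide each treated mean by the vehicle mean to get fold change. For variation, I'll divide each group's standard deviation by its mean.

5. I'll drop any condition that saturates the detector or gives erratic wells. Among the rest, I'll favor a dose on a flat part of its curve, so that a small pipetting error won't spoil a class plate.

If tazemetostat or mocetinostat comes out best, it is as good a choice as decitabine. I'll take whichever gives the strongest steady signal, write its dose on the preparation sheet, and treat the course plates three days before the session.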